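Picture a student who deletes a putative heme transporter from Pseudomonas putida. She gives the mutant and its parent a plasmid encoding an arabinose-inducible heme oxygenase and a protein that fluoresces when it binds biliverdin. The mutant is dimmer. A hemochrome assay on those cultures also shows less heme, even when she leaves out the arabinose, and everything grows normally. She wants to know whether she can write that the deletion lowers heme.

She cannot yet, because every cell she measured carried a sensor that destroys heme. Promoters leak, and a little oxygenase may disturb mutant and parent differently. Her chemistry only confirms what those cells contained. Without the sensor, the deficit could remain, vanish, or become an excess.

So have her grow both strains with empty vector, alongside the induced and uninduced cultures. She should measure heme chemically per unit biomass and divide mutant by parent in each condition. Only the empty-vector ratio estimates what the deletion itself does. Remember that withholding inducer does not remove the sensor.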